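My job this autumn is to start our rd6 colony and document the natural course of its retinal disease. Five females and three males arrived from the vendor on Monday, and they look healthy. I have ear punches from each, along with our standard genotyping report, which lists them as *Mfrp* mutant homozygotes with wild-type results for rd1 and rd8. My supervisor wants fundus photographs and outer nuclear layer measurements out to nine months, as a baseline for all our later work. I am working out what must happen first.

Everything I measure will be attributed to MFRP, so I need to be sure of these founders. The report leaves out *Pde6b* rd10, which can be present in bought rd6 mice. It is tempting to read "rd1 wild-type" as clearing the whole gene, but that assay examines exon 7, and rd10 is in exon 13. Two carriers would produce about 25% homozygotes, whose outer nuclear layer would be gone by six weeks. My baseline would then make a slow disease look far too severe.

The step that matters most therefore comes before any pairing. I will amplify exon 13 from all eight punches and send it for Sanger sequencing. At c.1678 on the coding strand, a lone C is wild-type, C and T together identify a carrier, and a lone T identifies a homozygote.

Only rd6 homozygotes that are clear of all three contaminants will become breeders. If I cannot replace a carrier, I will mate it to a noncarrier and keep the clean rd6 homozygous offspring. I will freeze founder DNA and require the same tests for every new arrival.

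A panel finds only what is on it, so I will also book OCT for the first litters at four and six weeks. They should all still have an outer nuclear layer. If some show detachment or drastic thinning, I will suspect a second mutation. I must keep looking in later generations, since recessive alleles stay hidden until carriers meet.

For unexplained outliers, guessing a gene from appearance could mislead me. I would get roughly 30-fold genomes from affected and unaffected relatives. With mixed offspring from an affected-by-unaffected mating, I would filter twice, once for affected homozygous and unaffected heterozygous, and once for affected heterozygous and unaffected wild-type. I would examine coding variants first and verify them in additional animals.

The evidence is too sparse to say whether my vendor's mice are likely carriers. Eight amplicons will tell me about the ones I have.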